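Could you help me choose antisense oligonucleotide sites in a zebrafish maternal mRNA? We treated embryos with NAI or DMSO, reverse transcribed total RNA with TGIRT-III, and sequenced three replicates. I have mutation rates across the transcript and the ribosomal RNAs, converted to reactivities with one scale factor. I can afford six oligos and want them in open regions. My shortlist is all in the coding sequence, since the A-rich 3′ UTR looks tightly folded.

Recheck that UTR before ordering. With NAI and TGIRT-III, adenine can gain fewer mutations than any other base, despite responding strongly in other SHAPE protocols. One scale factor could therefore disguise open, A-rich sites as folded. The evidence is narrow and the corrections are untested, so calibrate on your own libraries.

Start with positions covered by at least 1,000 reads in both NAI and DMSO samples, and subtract the DMSO rate from the NAI rate. In each replicate, divide the mean increase at adenine by that of the other bases.

Next, examine accessible, unpaired ribosomal positions. Weak adenines there implicate the assay. If unpaired adenines still outscore paired ones, try normalizing each base separately. If they do not, remove adenine folding constraints, since rescaling would magnify noise. Accept either change only if it better recovers the known ribosomal structure.

Finally, rank 50-nucleotide windows with and without adenines. If the UTR looks open at its C, G and U positions, put it back among your candidates before choosing the six sites.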